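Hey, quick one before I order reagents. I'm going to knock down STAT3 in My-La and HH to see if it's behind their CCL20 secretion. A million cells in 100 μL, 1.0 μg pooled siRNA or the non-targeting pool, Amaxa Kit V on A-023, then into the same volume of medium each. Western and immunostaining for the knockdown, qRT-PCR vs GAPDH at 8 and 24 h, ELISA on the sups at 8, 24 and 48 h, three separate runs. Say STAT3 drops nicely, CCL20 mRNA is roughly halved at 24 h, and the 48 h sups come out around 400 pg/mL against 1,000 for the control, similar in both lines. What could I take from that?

If I imagine this misleading me despite a clean Western and a well-behaved control pool, the unseen step is what happens to cell number after plating. These lymphoma lines can depend on STAT3 for growth and survival, and the non-targeting pool only matches the damage from nucleofection. Fewer cells would put less CCL20 into the same volume.

Could that be the whole effect? I'd need about 60% fewer producing cells averaged over the 48 hours, starting from equal numbers and with a lag before STAT3 falls. That would be severe. More decisively, losing cells removes GAPDH too, so it wouldn't by itself halve normalised CCL20 mRNA at 24 h. That fall precedes the final ELISA and is large enough to account for much of it. I'd find some contribution from cell loss by 48 h quite plausible, but it would alter the size of the effect without removing it.

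I'd conclude that STAT3 supports CCL20 expression, and with it secretion, in both My-La and HH, without claiming that it acts directly on the promoter or is the only driver. I'd go ahead and order, and count viable cells at each harvest before describing the 60% drop as a per-cell figure.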